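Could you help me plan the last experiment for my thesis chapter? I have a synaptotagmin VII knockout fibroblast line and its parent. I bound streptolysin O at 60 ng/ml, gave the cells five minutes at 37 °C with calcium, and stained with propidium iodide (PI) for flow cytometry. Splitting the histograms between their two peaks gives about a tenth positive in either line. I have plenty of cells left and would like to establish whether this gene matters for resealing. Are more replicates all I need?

I would change the design before replicating it. A cell that closes most of its wounds admits only a little PI and lands below your dividing line, so you count it as repaired. Overlay your existing files and see whether the knockout's dim peak sits further right or has a shoulder. Even if it doesn't, a gentle dose and five minutes may have let slow cells catch up.

Here is what I would run.

1. Give both lines 0, 50, 100, 200 and 300 ng/ml toxin for five minutes on ice, adjusting for your batch. Prepare calcium-free partners, including a nonsaturating dose.
2. Allow just 90 seconds at 37 °C, then chill. Keep a five-minute set to help tell late repair from lasting failure.
3. Add PI afterward, for five minutes in every tube. Adding it earlier would label cells that go on to reseal.
4. Most importantly, move your gate to the upper edge of the no-toxin peak. Use its 99th percentile, leaving out dead cells, check each line's baseline, and keep the gate unchanged across doses.
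5. At each dose, calculate the percentage incompletely resealed as 100 × (P − P₀)/(100 − P₀). P is the percentage above the gate with toxin, and P₀ is the percentage without it.
6. Show overlays and dim-peak medians, and list intermediate and bright cells separately. Your calcium-free peak defines bright.

Concentrate on doses where the parent mostly recovers but is starting to struggle. Before blaming repair, make sure both lines are similarly permeabilized without calcium, because heavier wounding could give the same picture.

Support for this approach is narrow, and other labs have had mixed results. Score your files with both gates to see whether it matters in your lines, and confirm any difference by imaging attached cells.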